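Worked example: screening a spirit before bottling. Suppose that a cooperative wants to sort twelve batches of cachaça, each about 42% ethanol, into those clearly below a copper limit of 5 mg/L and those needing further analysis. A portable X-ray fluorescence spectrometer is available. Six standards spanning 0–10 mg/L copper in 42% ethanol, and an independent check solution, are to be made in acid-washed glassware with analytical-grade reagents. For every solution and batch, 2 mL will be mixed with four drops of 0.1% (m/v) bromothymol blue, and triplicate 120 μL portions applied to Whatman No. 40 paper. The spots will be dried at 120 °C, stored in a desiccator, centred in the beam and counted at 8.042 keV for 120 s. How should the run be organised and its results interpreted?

It helps to follow a copper ion from the bottle to the beam. It starts in aqueous ethanol, loosely bound to acetate or other ligands, and is diluted by roughly 10% when the dye goes in, just as it is in the standards. It wicks into the paper and is stranded as the solvent evaporates. It cannot volatilise at 120 °C or migrate in the desiccator, and a change of ligand or oxidation state makes no practical difference to its fluorescence.

Could the dye bring extra copper or a competing signal? Four drops contain roughly 0.2 mg of dye. Even at a generous 100 ppm copper impurity, that adds only about 0.01 mg/L, and the same addition to every standard goes into the intercept. The dye's bromine does fluoresce, but near 11.9 keV, well clear of copper. Neither effect should change a decision.

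Where the ion stops matters more, because the beam may see only part of the spot. Here, standards and batches share the same ethanol strength, volume, paper and drying temperature, so their copper should spread alike if you apply the liquid at a consistent pace.

Run it as planned, using one dye bottle and one lot of paper. Fit net copper counts against the six nominal concentrations, including the dyed zero, with no further dilution correction. Intersperse the batches among the standards, and read the check solution, ideally near 5 mg/L, at the start, middle and end. Provided the check agrees with its assigned value, class a batch as clearly below the limit when its upper prediction bound, including calibration and spotting error, is under 5 mg/L. For illustration, with an uncertainty of ±0.6 mg/L, a batch at 3.5 passes, while one at 4.7, or any above 5, goes for atomic absorption or ICP analysis.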